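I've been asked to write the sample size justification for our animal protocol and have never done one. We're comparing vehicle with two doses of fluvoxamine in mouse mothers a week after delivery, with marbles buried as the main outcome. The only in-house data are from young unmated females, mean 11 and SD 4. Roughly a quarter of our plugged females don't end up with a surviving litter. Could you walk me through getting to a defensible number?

I'd request 84 plugged females to obtain 21 dams per group. Specify testing without pups, since dams with their litters may bury almost nothing, leaving no decrease to detect.

1. Choose the smallest worthwhile effect, say four marbles, which is one SD.
2. Compare each dose with vehicle at two-sided alpha 0.025 (Bonferroni) and 80% power. A two-sample t-test calculation in G*Power gives 21 per group, or 63 dams.
3. Divide by 0.75 for litter failure, giving 84. List pups and studs too.
4. State that the SD comes from unmated females. An SD of five would require about 31 per group, or 124 plugged females.

Dams may have a different baseline, so request a pilot of eight to ten separated vehicle dams to confirm the SD and that there is room for a four-marble fall. Check doses in dams too, as lactation may alter SSRI sensitivity.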